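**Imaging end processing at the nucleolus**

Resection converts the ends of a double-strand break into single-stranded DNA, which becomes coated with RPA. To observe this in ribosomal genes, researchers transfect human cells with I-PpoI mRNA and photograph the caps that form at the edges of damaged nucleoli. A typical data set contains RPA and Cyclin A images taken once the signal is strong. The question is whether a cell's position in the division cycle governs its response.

The answer depends heavily on when the cells are fixed. Over the first 2 hours, substantial nucleolar RPA is nearly exclusive to S/G2. It emerges in G1 at around 4 hours, and by 6 the populations may look alike. Waiting for a strong signal thus sacrifices the difference under investigation.

Sample at 0, 1, 2, 4 and 6 hours, and base the conclusion on hours 1 and 2. Check by γH2AX that both populations have been cut to a similar extent. Score RPA in and around nucleoli against an inactive-nuclease control, and graph positive damaged cells as a percentage of all damaged cells in each population. Genuine resection signal should weaken when CtIP is depleted and coincide with RPA2 Ser4/Ser8 phosphorylation.

Early separation followed by convergence supports two distinct statements: prompt resection is stage dependent, and G1 cells resect after extended exposure. Repeated cleavage may drive the latter by making breaks persistent, but this has not been directly tested. The window varies among cell lines and must be established afresh for other loci or for irradiation.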